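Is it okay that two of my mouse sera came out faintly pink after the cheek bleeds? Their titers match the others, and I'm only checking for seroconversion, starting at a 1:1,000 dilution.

Yes, that's fine. Faint pink is mild hemolysis, which is common with cheek bleeds. At 1:1,000 in a washed ELISA, that little hemoglobin won't affect a seroconversion call, so keep both samples and just note the color.

For clearer serum next time, let the drops fall freely without squeezing or scraping, allow about 30 minutes to clot, spin at around 2,000 g for 10 minutes, and take the serum off before freezing.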